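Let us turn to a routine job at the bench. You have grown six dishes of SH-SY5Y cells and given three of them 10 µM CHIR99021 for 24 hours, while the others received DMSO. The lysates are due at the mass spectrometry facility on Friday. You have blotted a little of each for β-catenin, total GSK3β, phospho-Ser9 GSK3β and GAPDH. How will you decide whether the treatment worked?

Most people would demand equal total GSK3β across the lanes, since the drug blocks activity. That can reject good samples, because CHIR99021 can also lower the amount of GSK3β, including under these very conditions. Instead, divide each band by its own lane's GAPDH, then divide treated by DMSO. Accept the batch if loading is comparable and β-catenin rises beyond the scatter among your DMSO dishes. Keep phospho-Ser9/total out of the verdict. Halve the denominator and that ratio doubles without one extra phosphorylated molecule, so always show both components beside it.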